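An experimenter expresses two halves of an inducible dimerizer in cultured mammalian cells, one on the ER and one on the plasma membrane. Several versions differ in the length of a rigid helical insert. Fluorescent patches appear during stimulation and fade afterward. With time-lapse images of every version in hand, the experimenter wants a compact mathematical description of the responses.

Give every spacer its own formation rate, recovery rate and plateau, expecting longer spacers to rise sooner, fall later and end higher.

Let A be the contact area fraction. If stimulation drives A toward a limit at a rate proportional to the remaining distance, integration gives A(t) = A₀ + ΔA(1 − exp(−k_on·t)). After stimulation, suppose an area P persists while the rest decays. Then dA/dt = −k_off(A − P), so A(t) = P + (A_peak − P)exp(−k_off·t). Each half-time is ln2/k.

Subtracting baseline and normalizing to the peak gives R + (1 − R)exp(−k_off·t), where R = (P − A₀)/(A_peak − A₀). Both the rate and the residual therefore survive normalization.

Effective concentration suggests that short tethers should hold longest, but these constants describe whole patches containing many bonds. Longer spacers produce larger, more persistent patches, possibly because greater reach engages more tethers. That mechanism is unproven, and the ordering is known only for rigid spacers giving estimated gaps of about 9 to 23 nm. Measure its size at matched expression and stimulus.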